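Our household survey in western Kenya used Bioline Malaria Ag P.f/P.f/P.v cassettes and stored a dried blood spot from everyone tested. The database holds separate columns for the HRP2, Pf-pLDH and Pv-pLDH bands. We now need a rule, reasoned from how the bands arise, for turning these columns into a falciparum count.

Start with F falciparum, M malariae and O ovale detectable single-species infections. A fraction d of falciparum shows only Pf-pLDH. Through cross-reaction, so do roughly four-fifths of the other two. Falciparum's share of that pattern is therefore about

dF / (dF + 0.8(M + O)).

When d is small, even uncommon species dominate the denominator. Hence code lone Pf-pLDH bands as malaria of unresolved species, outside the falciparum count until confirmed. The four-fifths rests on thin evidence, and findings vary between laboratories, so estimate your own value by species PCR on the stored spots.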